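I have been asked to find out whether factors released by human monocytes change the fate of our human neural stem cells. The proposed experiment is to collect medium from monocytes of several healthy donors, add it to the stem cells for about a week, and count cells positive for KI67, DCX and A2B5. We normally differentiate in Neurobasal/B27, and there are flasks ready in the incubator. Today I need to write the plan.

Whether DCX and A2B5 respond depends on the recipient cells' basal medium and passage number. Neurobasal/B27 can leave both flat while KI67 falls, so our usual setup could look as if it works and still miss differentiation.

My first decision is therefore the recipient medium. I will use KnockOut DMEM/F-12 with 2% B27 and run Neurobasal/B27 beside it with the same conditioned batch. I will judge each by replicate scatter and its response to a known differentiation inducer. I will keep B27, since N2 can be too noisy for screening.

Next I will check those flasks, and thaw earlier stock unless they are below passage 10. By passages 20–30, the glial response can vanish and the neuronal response weaken. Sphere formation and staining for NESTIN, SOX1 and SOX2 cannot vouch for responsiveness.

The monocytes need their own medium. I will culture one million per millilitre for 48 hours in serum-free StemPro neural medium and check viability. Neurobasal/B27 reduces their survival, and RPMI with 10% serum suppresses stem cell differentiation by itself.

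I will treat for eight days at 5%, 12.5% and 25%, pairing each dose with cell-free medium incubated identically. For each marker I will fit:

percent positive ~ conditioning × basal medium × dose + (1 | experiment)

I will add donor effects, plus conditioning × passage if I use several passages. The interactions matter because two media can have similar averages yet respond differently.

I will believe a null only if it persists in early-passage cells across media where the inducer works. The evidence behind these choices is exploratory, from one embryonic stem cell-derived line, so my paired plates will also show whether it holds for ours. Even a clear rise in these early markers would not establish terminal differentiation.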